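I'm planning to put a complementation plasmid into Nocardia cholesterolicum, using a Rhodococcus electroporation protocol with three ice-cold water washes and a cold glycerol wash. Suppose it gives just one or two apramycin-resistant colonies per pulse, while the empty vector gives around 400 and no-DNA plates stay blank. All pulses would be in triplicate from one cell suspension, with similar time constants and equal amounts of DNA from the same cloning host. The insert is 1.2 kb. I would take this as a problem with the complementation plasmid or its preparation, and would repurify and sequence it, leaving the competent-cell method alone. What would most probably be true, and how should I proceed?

A protocol borrowed from Rhodococcus could fail if your organism had a very different envelope or tolerated cold water poorly. But Nocardia cholesterolicum is generally regarded as a Rhodococcus, and 400 empty-vector colonies would show that these particular cells survive, take up DNA and express apramycin resistance. Using one suspension, with similar time constants across triplicates, makes variable competence or excess salt unlikely. The blank plates argue against much spontaneous resistance, although one or two colonies are too few to trust without checking.

So the roughly 200-fold to 400-fold loss follows the construct. An extra 1.2 kb only modestly reduces the number of molecules at equal mass, and should come nowhere near explaining it. Degraded DNA, an overestimated concentration or a damaged replicon or marker could, and your proposed checks address those.

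What remains is whether a clean, correct plasmid could behave this way. The empty vector only tests sequences that it carries. Sharing a cloning host gives both plasmids the same methylation system, but the insert could still add a site that the recipient restricts. The gene could also be harmful when expressed from a plasmid, even though its chromosomal copy is harmless. Your numbers cannot separate these explanations, but neither would point to the washes.

I am fairly confident that the problem lies with the construct or its preparation, and my more tentative bet is an effect of the insert itself, so repurification may not cure it. Go ahead as planned, leaving the competent-cell method alone, sequencing the whole plasmid and repeating the comparison with the fresh preparation. If the sequence is right and the gap persists, try a version with an early frameshift. Restored colony numbers would implicate the gene product and favour weaker expression, while continued failure would point towards restriction or another effect of the DNA sequence.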